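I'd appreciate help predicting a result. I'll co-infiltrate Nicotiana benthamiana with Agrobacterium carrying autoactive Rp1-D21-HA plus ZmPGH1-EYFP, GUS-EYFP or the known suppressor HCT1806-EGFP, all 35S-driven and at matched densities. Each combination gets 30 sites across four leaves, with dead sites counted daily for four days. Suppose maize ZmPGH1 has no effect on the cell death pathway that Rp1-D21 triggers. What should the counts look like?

This assay relies on the partner construct leaving Rp1-D21 delivery and expression largely intact. A second Agrobacterium strain and another 35S transgene could lower Rp1-D21 accumulation and so imitate suppression. However, GUS-EYFP imposes a comparable burden at the same bacterial density, promoter and tag. ZmPGH1 would need an additional, specific effect large enough to take Rp1-D21 below the level that kills a patch. Because an autoactive receptor driven by 35S usually gives a strong response, a modest reduction would more likely delay collapse slightly than keep sites alive through day four.

The comparison also assumes that the partner is otherwise harmless to the leaf, as soluble intracellular GUS is. ZmPGH1 is a polygalacturonase homologue, so it might alter pectin, release defence-eliciting fragments or interfere with transformation. Strong necrosis is mainly associated with aggressive microbial polygalacturonases, though, and plant enzymes generally remodel walls more gently. T-DNA transfer is also well under way before much ZmPGH1 can accumulate. Nothing given suggests an effect large enough to rescue sites, and any added injury would have little room to raise an already near-maximal final count.

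The ZmPGH1 counts should therefore track the GUS counts. As rough estimates, both should show few or no dead sites on day one, a steep rise over days two and three, and about 25–30 of 30 dead by day four. HCT1806 should stay clearly lower, with perhaps 0–10 dead sites and weaker or later symptoms. Exact timing will depend on leaf age and growth conditions, and a difference of a few sites between ZmPGH1 and GUS on the steep part of the curve would be unremarkable. If ZmPGH1 unexpectedly resembled HCT1806, an anti-HA blot from tissue taken before collapse would show whether Rp1-D21 had been depleted, but the expected result is no suppression.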